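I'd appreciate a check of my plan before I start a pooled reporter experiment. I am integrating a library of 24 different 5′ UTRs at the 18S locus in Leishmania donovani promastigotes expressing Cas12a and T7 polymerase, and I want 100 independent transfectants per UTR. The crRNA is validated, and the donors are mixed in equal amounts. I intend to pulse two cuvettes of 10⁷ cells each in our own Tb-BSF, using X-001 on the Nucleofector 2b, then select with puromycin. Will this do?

Yes, your plan should do comfortably. Homemade buffer becomes a bottleneck when thousands of variants at high coverage require millions of transfectants. In that situation, you would pair Cas12a with the Lonza Basic Parasite Nucleofector kit and 10⁸ cells per cuvette. You have 24 variants, so your target is only 24 × 100 = 2,400.

With the site cut, L. donovani in Tb-BSF should give somewhere around one transfectant per 500 cells. Your two cuvettes would therefore supply about 40,000, and even a tenfold shortfall would leave enough. There is no reason to buy the kit.

Deliver the linearized donors and crRNA template in Tb-BSF as usual, and combine the two cultures. Add puromycin after six hours, keeping the cells under selection for Cas12a. Rates vary between laboratories, so plate a limiting dilution before appreciable growth and calculate efficiency as −ln(fraction of empty wells) divided by input cells per well. Subculture at 10⁷/mL, carrying well over 2,400 viable transfectants, and sequence the pool and donor mixture to confirm that all 24 are represented.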